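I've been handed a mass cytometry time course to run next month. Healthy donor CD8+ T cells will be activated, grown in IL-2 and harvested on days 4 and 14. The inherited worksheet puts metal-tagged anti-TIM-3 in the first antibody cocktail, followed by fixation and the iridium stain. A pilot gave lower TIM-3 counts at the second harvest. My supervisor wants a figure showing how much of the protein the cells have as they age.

I must split every harvest so that I measure total TIM-3 next to surface TIM-3. The worksheet applies the antibody while membranes are intact, and a metal tag gets it no further inside than a fluorophore would. Late effectors can hold much of this protein internally, so the pilot's decline could accompany an overall increase.

After viability labeling, both halves will get saturating anti-TIM-3 for 30 minutes on ice. I'll wash, fix in 2% paraformaldehyde for about 15 minutes, permeabilize and block with serum. One half then gets the same conjugate for another 30 minutes, and the other gets buffer. Both are washed twice before iridium staining. I'll titrate that second stain against unstimulated Jurkat cells, since permeabilized cells are stickier.

Background-subtracted medians give me surface S and total T. The figure will show day 14 over day 4 for each, donor by donor. A falling S/T would suggest an inward shift, though only as a relative index.

This adaptation is unvalidated, so I'll also save whole-cell lysates and check the direction by immunoblot.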